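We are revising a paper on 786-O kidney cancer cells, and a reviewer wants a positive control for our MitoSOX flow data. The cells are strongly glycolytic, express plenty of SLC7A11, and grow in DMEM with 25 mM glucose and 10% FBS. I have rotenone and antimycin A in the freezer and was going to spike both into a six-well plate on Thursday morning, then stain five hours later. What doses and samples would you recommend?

Switch to glucose-free medium when you add the drugs. Spiked into your DMEM, even large doses may scarcely shift MitoSOX, probably because glucose keeps energy and antioxidant supplies going. Starvation alone may also do little, whereas pairing it with the drugs can raise fluorescence sharply.

1. Make glucose-free DMEM with dialyzed FBS and the usual glutamine and cystine. Restore glucose to half of it.
2. Assign vehicle and drug wells to both media. Not every lab sees this dependence, so verify it in your cells.
3. Wash twice with warm PBS and apply the media. Use 0.5 µM rotenone with 100 µM antimycin A, adding wells at 1–10 µM antimycin to find the lowest dose that works.
4. Sample at two, four and five hours. With abundant SLC7A11, your cells may die by disulfidptosis within 4–6 hours of losing glucose, and death does not prove superoxide production.
5. Load 5 µM MitoSOX in glucose-free buffer for 30 minutes, wash, and acquire promptly with a compatible viability dye.

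Use the earliest time that clearly raises the live-cell median.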